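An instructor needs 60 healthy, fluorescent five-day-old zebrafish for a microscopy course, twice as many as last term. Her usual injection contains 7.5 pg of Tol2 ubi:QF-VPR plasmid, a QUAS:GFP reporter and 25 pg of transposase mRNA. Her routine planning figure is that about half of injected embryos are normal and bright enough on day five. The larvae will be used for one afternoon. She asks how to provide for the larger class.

**1. The natural first move is to inject twice as many eggs. Is that sound?**

Yes. Divide the larvae needed by the fraction that end up healthy and fluorescent. Here, 60 divided by 0.5 gives 120, so about 150 injections provide a reasonable margin. She should spread them over several clutches and keep the dose unchanged.

**2. When does scaling up fail, and does that apply here?**

It fails when the driver kills nearly every embryo that expresses it well. Gal4-VPR can do this when expressed ubiquitously through Tol2, and the remedy is then a different driver or expression pattern. Her construct uses QF's DNA-binding domain, which is much better tolerated with the same VPR activator. Her planning figure also already covers survival to day five. Nothing needs redesigning.

**3. What should she check along the way?**

She should calibrate the injection volume, keep uninjected siblings, remove dead embryos daily, and confirm normal shape and adequate brightness before class. QF-VPR can be toxic at high doses, but injecting more eggs does not change what each receives.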